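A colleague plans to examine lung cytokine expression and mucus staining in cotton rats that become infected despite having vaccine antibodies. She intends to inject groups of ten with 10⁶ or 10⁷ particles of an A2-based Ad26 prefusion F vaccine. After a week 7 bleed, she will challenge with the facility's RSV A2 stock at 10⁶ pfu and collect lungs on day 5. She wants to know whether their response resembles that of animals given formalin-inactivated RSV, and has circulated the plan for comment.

The challenge virus is the same strain the vaccine was built from. In this pairing, cotton rats with antibodies are almost invariably free of culturable lung virus, so her group of interest will be nearly empty. Her inoculum, ten times the standard, will not overcome that. It also tends to cause extra alveolitis, even in controls.

She should use 10⁵ pfu of RSV B Wash 18537 intranasally and reduce the vaccine as well, because both proposed doses protect too well even against that strain. A single intramuscular 2×10⁵ particles leaves around half the animals seropositive and infected, whereas 6×10⁵ leaves nearer a fifth.

Her timing can stay. She should classify animals by serology and plaque assay, then compare each class with mock-vaccinated, previously infected and formalin-inactivated RSV controls. Protected animals still deserve scoring, as disease enhancement is said to occur without recoverable virus.

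I recommend approval with B Wash and a new group of twenty at 2×10⁵ particles, retaining her original doses for range.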